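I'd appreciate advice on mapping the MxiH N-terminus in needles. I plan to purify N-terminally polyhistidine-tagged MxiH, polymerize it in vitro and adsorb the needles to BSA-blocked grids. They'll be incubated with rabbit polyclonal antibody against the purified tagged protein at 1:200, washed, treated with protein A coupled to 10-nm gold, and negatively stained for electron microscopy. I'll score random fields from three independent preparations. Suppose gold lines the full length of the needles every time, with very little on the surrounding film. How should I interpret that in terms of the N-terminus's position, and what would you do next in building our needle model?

The interpretation depends on what the antibody recognizes. A polyclonal raised against the whole tagged protein can bind epitopes throughout MxiH, and only some of its antibodies, possibly very few, will recognize the tag or the N-terminus. Any exposed part of the subunit repeats along the filament, so continuous gold labelling is expected whether the N-terminus faces outward or lies in the lumen. For the pattern to locate the N-terminus, nearly all the needle-binding antibodies would have to be specific for that region, and nothing in the procedure ensures this. The gold position cannot resolve the question either, because the antibody, protein A and 10-nm particle together span more than the needle's roughly 7-nm width.

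Nonspecific sticking is a smaller concern. The clean surrounding film argues against general background, and preimmune serum and protein A–gold alone would test for sticking to the needles themselves. Even perfect controls of this kind would leave the epitope unidentified.

The result would therefore show that the filaments contain MxiH with antibody-accessible epitopes along their length. It would not establish the position of the N-terminus and should not be used as an orientation restraint in the model.

The next step is to repeat the labelling with an anti-His monoclonal antibody, using a suitable gold secondary, or with Ni-NTA gold. Untagged needles should serve as the negative control and the existing polyclonal as the positive control. Tag-dependent labelling along intact shafts would support an outward-facing N-terminus, whereas absent labelling would be ambiguous because the tag could be masked. Since a flexible tag can protrude or alter packing, an antibody against the native N-terminal peptide should then be tested on untagged, ideally native, needles. Until then, both orientations should remain open in the model unless independent solid-state NMR or cryo-EM data distinguish them.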